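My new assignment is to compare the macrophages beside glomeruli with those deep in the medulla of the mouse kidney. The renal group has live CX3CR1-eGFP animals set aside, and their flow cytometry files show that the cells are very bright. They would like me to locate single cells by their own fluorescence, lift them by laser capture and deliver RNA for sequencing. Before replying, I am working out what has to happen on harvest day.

Pilot a fixative-free sucrose preparation on one animal: that will be my advice. The two familiar choices each give up something I need. Freezing straight away tends to weaken the soluble eGFP signal, while aldehyde fixation leaves less RNA, in worse condition. Sucrose lets strongly labelled cells be found after ethanol and xylene, with integrity scores above 8 within reach.

On harvest day I will flush the circulation with 20 ml of phosphate-buffered saline (PBS), switch to 20 ml of 20% sucrose in PBS, and refrigerate the kidneys overnight in PBS containing 30% sucrose. Next morning I will freeze them in isopentane cooled to −40 °C. The sucrose has to come before freezing, so archived snap-frozen kidneys are no substitute.

My uncertainty is that this has been shown only in brain. Kidney has autofluorescent tubules, and its RNA may tolerate the soak less well. I will therefore dehydrate and vacuum-dry an 8-µm section, see whether macrophages stand out, capture some, and measure RNA integrity in what remains. If both checks pass, the other mice follow. Fixation and quick antibody staining stay in reserve.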